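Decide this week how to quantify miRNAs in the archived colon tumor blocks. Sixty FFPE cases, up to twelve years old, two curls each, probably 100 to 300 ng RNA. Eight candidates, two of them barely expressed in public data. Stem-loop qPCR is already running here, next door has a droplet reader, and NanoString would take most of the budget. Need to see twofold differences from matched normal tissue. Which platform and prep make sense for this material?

I'll use our stem-loop qPCR, since miRNAs survive fixation well and eight targets don't justify NanoString.

- I'll macrodissect, deparaffinize and use an FFPE kit that retains small RNAs, with proteinase K and DNase, then quantify by fluorometry.
- At 10 ng per RT, eight targets and three references need 110 ng, so I'll pool RT primers fresh for scarce samples after checking against singleplex.
- Each tumor and its normal will share an extraction batch and plate, with triplicate wells to resolve one cycle.
- I'll normalize to stable miRNAs, trying miR-16, miR-26a and miR-345, because U6 degrades differently.

This week I'll pilot six pairs, including the oldest blocks. If the two weak targets exceed about Ct 33 or replicates scatter beyond half a cycle, they go to droplet PCR with more input. I'll also check those two with and without a second DNase treatment, since residual genomic DNA could add signal that no-RT controls miss.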